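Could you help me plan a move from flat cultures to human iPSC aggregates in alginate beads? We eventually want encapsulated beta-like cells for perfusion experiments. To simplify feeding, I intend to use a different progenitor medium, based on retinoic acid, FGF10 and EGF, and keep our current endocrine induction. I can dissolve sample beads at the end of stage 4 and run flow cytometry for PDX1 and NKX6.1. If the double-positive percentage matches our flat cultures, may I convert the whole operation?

Please take a small batch all the way through induction before converting. Your new medium lists no BMP inhibitor. In at least one human protocol without one, plentiful PDX1+/NKX6.1+ progenitors express the intestinal marker CDX2 and give very few C-peptide+ cells under an otherwise effective induction. Matching percentages therefore cannot tell you that your beads will match your flat cultures.

1. Split one batch of beads into sister wells for staining, early induction scoring and final yield. Save some definitive endoderm as a negative staining control.

2. At the end of stage 4, release and dissociate the cells from one well, and co-stain PDX1, NKX6.1 and CDX2. Divide the triple-positive count by the count of all PDX1+/NKX6.1+ cells. Avoid judging by total CDX2, because productive cultures can contain CDX2+ cells that mostly lack NKX6.1.

3. Give the other wells your own endocrine induction. Score NEUROD1 and NKX2.2 after three days, since there is no established CDX2 cutoff to rely on. Count C-peptide+/NKX6.1+ cells at the end, relative to the number of cells you started with. This is your deciding measurement.

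4. If induction is poor and co-expression high, add 50 ng/mL Noggin throughout stages 2–4, beginning when definitive endoderm is complete. In the protocol where the problem is known, that keeps PDX1/NKX6.1, lowers CDX2 and increases both endocrine progenitors and beta-like cells, though rescue may be incomplete. Keep beads without Noggin alongside, because its effects vary and it sometimes reduces progenitor formation when given at stage 2.

5. Carry both conditions to the final count even if CDX2 drops. In that protocol, a stage 2 pulse of 100 nM LDN193189 also lowers CDX2, yet endocrine output does not improve.

If induction is poor with low co-expression, work on the induction recipe first. Convert the operation once either bead condition supplies enough C-peptide+/NKX6.1+ cells for your perfusions, and stay with flat cultures until then.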